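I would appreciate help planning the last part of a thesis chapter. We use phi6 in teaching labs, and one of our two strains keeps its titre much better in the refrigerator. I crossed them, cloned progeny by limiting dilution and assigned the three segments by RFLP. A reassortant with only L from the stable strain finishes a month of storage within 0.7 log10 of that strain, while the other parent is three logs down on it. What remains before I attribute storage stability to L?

First establish that the stored lysate is what its label says. Several particles may have founded it, and RFLP can miss a substantial second population as well as most mutations.

Sequence all three segments from that passage and from your own parental stocks. Examine the chromatograms for paired peaks at several positions where the parents differ, and record any new substitutions. Also run known parental mixtures through your genotyping to measure each segment's detection limit.

Compare that limit with the stable fraction that would explain your result, f = (observed − low)/(high − low), using linear surviving fractions. Your figures give (0.2 − 0.001)/(1 − 0.001), or about 20%. Recalculate with your lower confidence bound, and discount a mixture only if f clearly exceeds the limit.

Above all, plaque-purify again, then genotype and store several subclones. How often phi6 stocks are mixed is uncertain, but disagreement among yours would point to it. Because subclones share their founder's mutations, include an independent cross and the reciprocal genotype. Until those agree, write that L is implicated, with mixture and mutation still possible.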